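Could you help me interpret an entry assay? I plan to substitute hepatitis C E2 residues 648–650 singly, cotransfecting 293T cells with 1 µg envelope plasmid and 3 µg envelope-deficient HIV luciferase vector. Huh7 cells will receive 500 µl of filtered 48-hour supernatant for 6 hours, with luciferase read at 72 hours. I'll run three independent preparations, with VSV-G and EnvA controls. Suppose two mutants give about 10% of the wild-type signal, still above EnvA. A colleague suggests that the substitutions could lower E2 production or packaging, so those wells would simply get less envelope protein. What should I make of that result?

I first ask how much envelope would have to go missing. If signal scales roughly with incorporated E2, the particles would need to lose most of it, although a steeper dependence could make a severalfold loss sufficient. VSV-G and EnvA cannot reveal this, because they report on different envelopes.

Would these substitutions do that? With the same promoter and signal sequence, I wouldn't expect one codon change to cut synthesis much. Residues 648–650 lie in the ectodomain, away from the transmembrane segment that governs retention and contributes to E1 pairing. They also leave the neighbouring cysteines and the glycosylation sequon at 645–647 intact. Packaging is harder to dismiss, since misfolding could reduce it, but HIV particles take up envelope proteins fairly unselectively, including imperfectly folded E2. Modest differences therefore seem likelier to me than near-total loss.

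That leaves the possibility that E2 is present but misshapen. This is credible in such a disulfide-rich protein, and it would still impair entry, but it would not mean that these residues contact a receptor.

I would read the result as a probable real loss of E2 entry function in those two mutants, with some activity remaining. Before reporting it as entry-specific, I would blot producer lysates and sucrose-pelleted particles for E2, comparing E2 per p24 against a wild-type dilution series. I expect broadly similar amounts, whereas a severalfold fall would support your colleague. CD81 binding and a conformation-sensitive antibody would then help separate misfolding from a defect later in entry.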